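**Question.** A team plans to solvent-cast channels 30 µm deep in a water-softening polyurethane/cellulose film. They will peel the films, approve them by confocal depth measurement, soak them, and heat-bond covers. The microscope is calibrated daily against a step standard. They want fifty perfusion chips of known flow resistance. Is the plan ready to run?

**Model answer.** Instrument error is the usual concern, but daily calibration addresses it.

The weakness is that approval precedes the harshest step. Counting intermediate successes overestimates final ones whenever a later stage can fail. Thus, in hot conditions, many mosquitoes with malaria cysts in the gut never become infectious.

The approved grooves are the cysts here, and wet bonding is the unexamined stage. The chips may be shallower and more resistant than reported, although for this polymer that is only a suspicion.

In poly(vinyl acetate)/cellulose nanocrystal films, cast channels keep only 25–50% of their depth after sealing, whereas pressing the dried film on its mold at 90 °C for an hour preserves their shape. The team should first section a few bonded chips and measure flow. If depth is lost, they should try pressing, with conditions rechecked for their polymer.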